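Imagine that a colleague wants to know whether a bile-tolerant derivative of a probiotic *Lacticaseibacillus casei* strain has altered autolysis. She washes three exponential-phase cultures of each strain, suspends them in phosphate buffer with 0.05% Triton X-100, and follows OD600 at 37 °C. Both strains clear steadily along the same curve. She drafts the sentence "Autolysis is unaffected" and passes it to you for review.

Her data support only similar lysis in Triton at 37 °C. Detergent can erase a strain difference in lactococci, which is a reason to check her organism too.

She should split fresh washed cultures between buffer with and without Triton, at both 30 and 37 °C, treating plain buffer at 37 °C as a main comparison. Using blank-corrected readings, she should compare 100 × (1 − ODt/OD0) between strains against culture variation. If only plain buffer separates them, she should keep that condition. If they lyse clearly and equally, she can report no difference under the conditions tested.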